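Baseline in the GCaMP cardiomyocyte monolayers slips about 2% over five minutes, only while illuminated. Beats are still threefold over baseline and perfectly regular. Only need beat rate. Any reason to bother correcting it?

No, leave it uncorrected. A 2% decline that occurs only under illumination is almost certainly mild photobleaching, and it is far too small and slow to affect the timing of threefold beats.

Detect peaks by prominence, using about 30 to 50% of a typical beat's height, which makes the count insensitive to drift. Divide 60 by the mean interval in seconds to get beats per minute, and carry on with your current imaging settings.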